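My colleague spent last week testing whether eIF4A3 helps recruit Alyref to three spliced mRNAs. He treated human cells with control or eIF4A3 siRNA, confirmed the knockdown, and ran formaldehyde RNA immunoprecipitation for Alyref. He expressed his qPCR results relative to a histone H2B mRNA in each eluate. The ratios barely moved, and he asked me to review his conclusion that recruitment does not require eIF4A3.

Repeat the experiment with an input and a matched IgG pulldown for each condition, then compare every amplicon's Alyref percent input with its own IgG value. Include H2B as a target.

Although histone messages like this lack introns, eIF4A3 and Casc3 crosslink to them, and losing eIF4A3 can reduce Alyref on single-exon RNAs. Target and reference may therefore have fallen together, leaving flat ratios.

Evidence differs across protocols, so H2B could still be usable. Keep it as a negative only if its recovery approximates IgG and does not drop after knockdown.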